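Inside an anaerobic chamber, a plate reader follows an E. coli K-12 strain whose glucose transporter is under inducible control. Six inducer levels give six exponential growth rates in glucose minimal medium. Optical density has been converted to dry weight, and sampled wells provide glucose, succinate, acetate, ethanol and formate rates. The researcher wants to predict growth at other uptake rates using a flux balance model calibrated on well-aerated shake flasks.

**1. What goes wrong if she only switches oxygen off?**

She retains the aerobic maintenance line, J = NGAM + GAM × μ, which combines a constant ATP cost with one proportional to growth rate μ. J is a fitted leftover, probably inflated in part by overestimated respiratory efficiency. It is around 70 mmol ATP/gDW/h for fast aerobic cells, whereas fermenting cells need around 20 at nearly any growth rate. Her fastest wells would be charged about three times too much, with predicted growth roughly a third to a half too low. In slow wells the error shrinks and may reverse.

**2. How does she obtain and install replacements?**

For each inducer level, she closes oxygen uptake and fixes growth and succinate secretion at the observed rates, using measured biomass composition if available. She clears both old maintenance terms and varies one ATP hydrolysis flux until the minimum glucose uptake equals the observed uptake. This gives six values of J.

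Next she fits a line against μ, estimating slope and intercept separately and allowing it to be flat. Shrinking the aerobic line by a common factor would retain the wrong shape.

The intercept becomes the lower bound of the maintenance reaction. The slope replaces GAM in the biomass reaction, with ATP, water, ADP, phosphate and protons changed together and building-block ATP preserved. Protein polymerization is already included in J, so she adds nothing for it.

**3. How can she tell whether to trust the result?**

Evidence from other laboratories is mixed, so she should predict her unused acetate, ethanol and formate rates. She should also compare fermentative ATP production with precursor costs plus four ATP per polymerized amino acid, together about 35 mmol/gDW/h in fast growth. A large excess points to inflated maintenance. Her fit describes carbon limitation, and slowing growth with a translation inhibitor would require another.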